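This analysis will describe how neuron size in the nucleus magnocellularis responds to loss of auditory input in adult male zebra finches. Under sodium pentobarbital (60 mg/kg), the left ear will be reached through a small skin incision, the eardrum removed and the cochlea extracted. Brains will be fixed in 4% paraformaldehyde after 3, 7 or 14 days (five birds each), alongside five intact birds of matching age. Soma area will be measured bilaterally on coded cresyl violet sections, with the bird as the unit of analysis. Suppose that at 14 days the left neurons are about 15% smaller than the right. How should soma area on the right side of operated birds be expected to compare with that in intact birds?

Each nucleus magnocellularis receives its excitatory drive from the auditory nerve on the same side, and its neurons depend on that activity to maintain their size. Removing the left cochlea silences this input on the left, while the right nucleus keeps its own cochlea, nerve and synapses.

A bird's middle ears are coupled through the skull, so removing the left eardrum could somewhat alter the sound reaching the right ear. To shrink the right neurons appreciably, however, it would have to remove much of their afferent activity, and an intact cochlea continues to supply both spontaneous and sound-driven firing. Indirect influences through the brainstem's inhibitory circuits likewise leave that excitation in place.

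Soma area on the right side of operated birds is therefore expected to be about the same as in intact birds at 3, 7 and 14 days. We will calculate one mean per side for each bird and report the difference between operated right sides and intact values with its confidence interval. With five birds per group, differences of a few percent could easily arise from individual variation and tissue processing.

The 15% asymmetry at 14 days will be read as shrinkage of the deprived left neurons, which should also be roughly 15% smaller than those of intact birds. The right side will serve as the within-bird control, and the earlier groups will show how quickly the shrinkage develops.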